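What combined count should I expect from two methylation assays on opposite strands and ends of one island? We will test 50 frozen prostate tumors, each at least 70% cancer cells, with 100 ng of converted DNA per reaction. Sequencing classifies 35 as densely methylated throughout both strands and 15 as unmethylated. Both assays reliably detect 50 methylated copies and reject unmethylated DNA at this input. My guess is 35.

Two readouts of separate molecules can disagree when informative copies are so few that one target goes missing. That probably explains why paired assays in 10 ng of urine DNA often find different patients, bringing their joint yield close to independence.

It requires scarcity, though, and each of your reactions will contain thousands of tumor copies, far above either detection limit. Your sequencing also excludes patchy or one-stranded methylation as another source of disagreement. Both assays should therefore identify the same tumors, leaving the second nothing to add. Keep 35 as your forecast, with the other 15 negative, and run the plates with your ordinary controls.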